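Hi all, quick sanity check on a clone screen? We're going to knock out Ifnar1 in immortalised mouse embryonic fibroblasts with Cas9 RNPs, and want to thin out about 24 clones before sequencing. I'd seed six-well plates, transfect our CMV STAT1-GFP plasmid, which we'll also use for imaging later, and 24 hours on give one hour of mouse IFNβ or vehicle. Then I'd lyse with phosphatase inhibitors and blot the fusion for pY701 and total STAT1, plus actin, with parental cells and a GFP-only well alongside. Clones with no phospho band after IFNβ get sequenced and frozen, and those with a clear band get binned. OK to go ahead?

The two possible sorting errors have unequal costs. A responsive clone kept by mistake is exposed by sequencing, whereas a true knockout put in the bin is gone. Inactive IFNβ or lost phosphate would show up in the parental lanes, and failed transfection would show up on the total STAT1 blot, so none of these should mislead silently.

Suppose, then, that the parental cells respond cleanly and every clone expresses the fusion. Each has still spent 24 hours containing transfected DNA. Mouse embryonic fibroblasts commonly detect this through cGAS and STING and secrete type I interferon and other cytokines. Cells with an intact receptor can then downregulate it and induce SOCS1 and USP18, blunting their response to the test dose. An unedited clone could thus resemble a knockout. In the other direction, heavily overexpressed STAT1 can acquire Y701 phosphorylation through routes that do not need IFNAR1, including IL-6 family signalling, so a true knockout risks showing a band and being discarded. Results on this are mixed, however, with some labs finding that the phosphorylation does depend on interferon signalling.

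The parental control cannot exclude either error, because subclones of an immortalised line can differ widely in DNA uptake, DNA sensing and expression. The GFP-only well helps identify the fusion band but also contains plasmid. Vehicle lanes would reveal basal phosphorylation, yet the sorting rule ignores them, and a desensitised clone could look nearly blank in both lanes. How many clones would be misread is uncertain, but the risk comes from a step the screen does not need.

These fibroblasts have their own STAT1, whose phosphorylation after IFNβ is normally easy to detect with the same antibodies. Using it saves a day and about 48 transfections. The later imaging gives no reason to transfect now, since the plasmid can be introduced into confirmed clones when required.

Drop the transfection from the screen. Treat untransfected clones and parental cells with IFNβ or vehicle, blot endogenous pY701, total STAT1 and actin, and sequence and freeze the clones that retain STAT1 but show no induced phosphorylation.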